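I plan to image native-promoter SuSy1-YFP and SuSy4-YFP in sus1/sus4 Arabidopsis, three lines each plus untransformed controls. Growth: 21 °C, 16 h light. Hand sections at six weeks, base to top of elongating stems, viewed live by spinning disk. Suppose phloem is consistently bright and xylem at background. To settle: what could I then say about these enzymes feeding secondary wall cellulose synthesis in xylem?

Timing needs a thought, because an enzyme present only during wall deposition would be missed if all the xylem had already matured. That would require sampling only old tissue. These stems are still elongating, and sections from base to top span the developmental gradient, including vessels and fibres actively thickening their walls. The relevant window is therefore covered.

Bright phloem in the same sections shows that the fusions are expressed and detectable. Three lines per construct make position effects unlikely, and the untransformed plants define the wall autofluorescence. Trace amounts could escape detection, but secondary wall cellulose is a major carbon sink, and an enzyme supplying much of its UDP-glucose should be readily visible in those cells.

I could say that SuSy1 and SuSy4 are phloem enzymes in these stems, undetectable in xylem even during wall deposition, and so are unlikely to feed secondary wall cellulose synthesis there directly. The conclusion applies to these two isoforms, and is compatible with an indirect contribution through phloem sugar transport.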